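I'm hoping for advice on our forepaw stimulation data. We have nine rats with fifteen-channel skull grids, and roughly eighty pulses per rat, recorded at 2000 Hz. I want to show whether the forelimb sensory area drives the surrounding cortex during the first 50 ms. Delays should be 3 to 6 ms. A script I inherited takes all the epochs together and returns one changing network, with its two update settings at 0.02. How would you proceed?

What catches my eye is 2000 Hz combined with settings of 0.02 in a fit to all epochs at once. If the script is a General Linear Kalman Filter, as it sounds, that combination lets a large set of coefficients follow noise. The forelimb area can vanish among false senders even while the model describes your EEG beautifully. Adjusting the lag count alone probably won't help.

The main change is to call the filter once per epoch and average the networks it produces. Eighty pulses is ample, as the benefit tends to flatten after twenty or so.

Keep your sampling rate and choose order twelve, since 0.006 seconds times 2000 Hz is twelve samples. When information criteria point different ways, lean a little higher. Your two settings govern noise covariance updates and coefficient drift, and 0.02 is a reasonable start for individual epochs.

Each run gives you a matrix A_r(t) for every lag r. Turn those into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), and compute |A_kj|² / Σ_m |A_km|², the squared partial directed coherence from electrode j to electrode k. Average that within each rat over pulses and your chosen frequencies.

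To test your claim, add up the outgoing values for each electrode. Find the forelimb electrode's peak, subtract the strongest rival's total at that moment, and bootstrap the difference over your rats. You want the entire 95% interval to be positive. Ask separately whether the latency makes physiological sense and whether known targets get more input than other electrodes equally far away. My numbers are only lightly validated, so also try ten and fourteen lags and settings up to 0.05.

Your peaks will come a little late. If precise timing becomes the priority and you trust those delays, use the original script after antialiased downsampling to 500 Hz, with three lags, though you could lose the quickest interactions.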